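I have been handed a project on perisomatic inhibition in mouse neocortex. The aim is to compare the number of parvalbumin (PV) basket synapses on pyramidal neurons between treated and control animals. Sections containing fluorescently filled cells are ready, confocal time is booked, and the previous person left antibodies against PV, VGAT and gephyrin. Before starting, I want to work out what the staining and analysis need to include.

These images arise when labels bind proteins, so a punctum appears only where enough protein is present and accessible. A synapse can exist with gephyrin below that level. On pyramidal somata this may apply to roughly 20–35% of inhibitory synapses, especially small ones. If I require gephyrin, I will undercount, and a treatment that alters the scaffold could look like one that alters synapse number.

I therefore need a GABA-A receptor α1 antibody too. Keeping gephyrin hidden, I will mark PV/VGAT boutons touching each reconstructed soma, varying the size cutoff to see what it excludes. Touch alone admits bystanders, so I will accept only contacts with α1 between bouton and soma, using shifted-channel controls to set the distance limit. Afterwards I will score gephyrin in every plane. Each cell and animal gets three values: appositions, confirmed synapses and the gephyrin-positive fraction.

Findings vary among labs, so I must check this in our tissue. I will look for strong dendritic gephyrin at matching depth and send some negative contacts for array tomography.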